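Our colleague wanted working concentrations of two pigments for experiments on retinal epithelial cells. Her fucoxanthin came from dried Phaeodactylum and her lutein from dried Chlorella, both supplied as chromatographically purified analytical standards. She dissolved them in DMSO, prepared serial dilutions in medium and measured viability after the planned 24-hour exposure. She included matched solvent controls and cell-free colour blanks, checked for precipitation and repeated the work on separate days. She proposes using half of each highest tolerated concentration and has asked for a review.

Her proposal is sound. The mention of dried algae deserves a moment's thought, because crude homogenates of such powders can look much more toxic than the washed biomass does. Material left on the cells, possibly salts from cultivation, dissolves into the lysate and can distort comparisons between species. Had she been grinding the powders herself, we would have asked for two gentle washes in isotonic medium beforehand.

Her samples, however, are purified standards. Extraction and chromatography have already separated the pigments from cultivation residues, and there are no algal cells left to wash. A direct dilution series is the right way to find their limits.

She has also covered the likely sources of error for these compounds. The solvent controls account for DMSO, the blanks account for pigment colour, and the precipitation check guards against doses that never dissolved. Her test lasted as long as the intended experiment.

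She should go ahead at the proposed concentrations, keep DMSO equal across wells and confirm viability in the main run.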